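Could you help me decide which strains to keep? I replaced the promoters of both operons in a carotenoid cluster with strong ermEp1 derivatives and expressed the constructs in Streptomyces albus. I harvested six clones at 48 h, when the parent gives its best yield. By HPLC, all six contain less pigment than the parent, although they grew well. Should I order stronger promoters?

Such numbers can arise when engineered strains are harvested before they finish. Nominally constitutive ermEp1 derivatives can delay production by roughly half a day and prolong it by days. The evidence is narrow, so check your clones. Measure pigment and dry biomass alongside the parent in triplicate every 12 h, adding points between 12 and 30 h. Continue for at least 96 h, until production plateaus, and compare each strain's maximum. Measure each promoter's timing and strength with reporter fusions, and test unequal pairs, because strengthening both operons can lower total yield.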